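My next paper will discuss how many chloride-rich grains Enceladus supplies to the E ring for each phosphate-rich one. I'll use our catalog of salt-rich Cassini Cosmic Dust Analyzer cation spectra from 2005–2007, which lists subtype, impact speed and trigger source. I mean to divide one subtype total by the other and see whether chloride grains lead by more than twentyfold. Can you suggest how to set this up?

Work out the ratio twice. Phosphate identifications are concentrated in impact-triggered spectra, a minority of the salt-rich class, so the phosphate share is almost three times higher there than overall. That could move your ratio across twenty.

First divide the catalog totals. Then recount both chloride-rich and phosphate-rich grains using only impact-triggered entries, and divide those. Neither version is established as the more accurate, so print both with their counts. Claim a lead above twentyfold if both support it, and otherwise state the range they span.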